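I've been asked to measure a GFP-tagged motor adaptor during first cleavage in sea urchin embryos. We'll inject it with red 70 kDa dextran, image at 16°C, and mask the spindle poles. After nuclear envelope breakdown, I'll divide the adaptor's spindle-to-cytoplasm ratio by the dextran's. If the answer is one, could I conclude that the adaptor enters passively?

That would show only that it matches my sole control. A control with activity of its own can cancel a real effect. In flies, a disabled blocker of synaptic release can itself shift nerve branching, possibly through residual activity, making the working version's effect seem smaller.

If my dextran concentrates too, I'd mistake shared enrichment for none. It does accumulate in the spindle region of C. elegans embryos, across sizes, whereas polyethylene glycol (PEG) doesn't. The evidence is narrow and the cause unknown, so in urchins this is only a suspicion.

To settle it, I'll compare chemistries, injecting dextran, nonreactive rhodamine-PEG of about 20–40 kDa, and free GFP separately. A passive tracer should plateau alongside GFP, possibly above one if the spindle region excludes yolk. If dextran exceeds that level and PEG matches it, I'll remeasure against PEG before concluding anything.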